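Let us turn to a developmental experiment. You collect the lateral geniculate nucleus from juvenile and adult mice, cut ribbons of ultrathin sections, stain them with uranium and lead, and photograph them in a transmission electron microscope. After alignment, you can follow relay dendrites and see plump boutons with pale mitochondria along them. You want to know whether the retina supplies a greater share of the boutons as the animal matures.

You will be tempted to count those plump profiles as retinal. But interneuron dendrites also make vesicle-filled terminals, which we call F2 boutons, and these can be just as plump, with mitochondria that are pale or hard to judge. Count them by accident, and a change in inhibitory input could pass for retinal maturation.

What separates the two is wiring. Take every pale or doubtful bouton, small ones too, and go through all its sections. Does it receive a synapse besides making one? Then it is F2. If you see none arriving, follow its stalk. A dendrite with release sites points to an interneuron, and an axon with uniformly pale mitochondria points to the retina.

For each animal, divide the passing boutons by all boutons. Add the unresolved candidates to the numerator for an upper value. Skip these checks, and you have only a putative count that may run high.

Laboratories disagree about how often F2 mitochondria look pale, so score known interneuron terminals blind at both ages and find out.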